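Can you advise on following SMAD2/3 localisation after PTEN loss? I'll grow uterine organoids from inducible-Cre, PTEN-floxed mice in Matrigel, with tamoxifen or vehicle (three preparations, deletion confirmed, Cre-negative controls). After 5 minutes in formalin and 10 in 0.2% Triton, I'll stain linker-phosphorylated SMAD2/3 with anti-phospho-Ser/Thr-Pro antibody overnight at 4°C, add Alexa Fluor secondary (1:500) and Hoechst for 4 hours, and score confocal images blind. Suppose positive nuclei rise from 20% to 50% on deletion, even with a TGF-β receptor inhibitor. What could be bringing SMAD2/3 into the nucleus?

Before we draw a pathway, let's draw what the antibody sees. The SMAD2/3 linker contains phosphorylated serines and threonines followed by proline, but so do hundreds of other substrates of CDKs, MAP kinases and mTOR. An anti-phospho-Ser/Thr-Pro antibody recognises that shared motif. It can report on SMAD2/3 after we have immunoprecipitated them, but nothing in a fixed organoid provides that selection.

Could the other proteins account for a rise from 20% to 50%? They easily could, because many are nuclear and together they greatly outnumber SMAD2/3. PTEN loss promotes growth signalling and cell cycling, so we would expect more of this staining even if SMAD2/3 never moved. We would also expect it to persist with a TGF-β receptor inhibitor. Our vehicle and Cre-negative controls tie the change to deletion, but cannot identify the stained protein.

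Even with a SMAD-specific linker antibody, we would have a second ambiguity. Nuclear kinases can phosphorylate SMADs that are already there, so brighter nuclei need not mean more import.

The likeliest reading is therefore increased proline-directed phosphorylation of nuclear proteins generally, and we cannot yet say that anything is bringing SMAD2/3 in. We should stain with a total SMAD2/3 antibody validated by knockout or knockdown, measure nuclear-to-cytoplasmic ratios, and include TGF-β with and without inhibitor to show that both the stain and the block work. Blotting nuclear and cytoplasmic fractions would provide confirmation. If SMAD2/3 itself accumulates despite receptor inhibition, we can then test PI3K and AKT inhibitors to look for the driver.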